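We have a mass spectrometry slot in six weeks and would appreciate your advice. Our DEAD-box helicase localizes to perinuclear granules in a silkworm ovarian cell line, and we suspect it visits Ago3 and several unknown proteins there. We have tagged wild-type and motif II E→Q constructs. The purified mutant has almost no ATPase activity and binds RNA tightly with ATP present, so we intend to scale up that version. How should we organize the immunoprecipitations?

Scaling up the ATPase-dead mutant is the customary choice, but it assumes that holding RNA means holding proteins. Your assays do not show that. The change that traps Vasa's partners can reduce partner binding in a different helicase with just the properties you describe. Make full-length wild type your default, and have the mutant earn its place.

In the first week, prepare a buffer intended to halt the normal enzyme as the cells break. Combine 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 5 mM dithiothreitol, 0.1% NP-40, protease inhibitors and 1 mM EDTA. Put in no ATP or magnesium. Without the metal, hydrolysis stops and partners may stay attached. Also prepare a version with 5 mm magnesium acetate substituted for EDTA, and a third with that magnesium plus ATP or AMP-PNP. Test your resin's tolerance of dithiothreitol.

In the second week, run small immunoprecipitations from wild-type, mutant and tag-only cells in all three buffers. Allow one hour of binding at 4°C, and do three washes in whichever buffer you used for lysis. Blot for Ago3 and normalize it to the helicase recovered. The best enrichment over tag-only cells identifies your Ago3 condition. If Ago3 is undetectable, look for bait-dependent bands by silver stain. Promote the mutant only if it does better than wild type. This pilot matters because the case for EDTA rests on a few unquantified blots.

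Then grow enough cells to submit preparations both with and without nucleotide. Your unknown partners need not behave like Ago3, since ATP can bring one protein onto a helicase while removing another. If ribosomes or other metal-dependent assemblies interest you, keep magnesium in those preparations. Add it back for any ATPase measurements as well.

Afterward, treat new identifications as provisional until the endogenous partner brings down the helicase and your purified helicase pulls down the partner.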